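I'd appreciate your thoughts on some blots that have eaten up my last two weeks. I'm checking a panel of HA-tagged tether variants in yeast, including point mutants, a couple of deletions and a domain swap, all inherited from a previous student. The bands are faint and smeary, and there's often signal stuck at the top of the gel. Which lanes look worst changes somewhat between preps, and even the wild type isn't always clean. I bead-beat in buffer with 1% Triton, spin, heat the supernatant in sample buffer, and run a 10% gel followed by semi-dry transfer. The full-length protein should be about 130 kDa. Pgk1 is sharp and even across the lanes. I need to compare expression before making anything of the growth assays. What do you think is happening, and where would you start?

My best bet is that the tether is aggregating when you heat it, assuming it is membrane-embedded and you heat near boiling. That would explain the signal at the top, the variation between preps and the affected wild type. Pgk1 is small and soluble, so it won't report this problem.

Start by splitting fresh wild-type lysate in sample buffer three ways: 37 °C for 20 minutes, 50 °C for 10 minutes, and your usual heating. Run these beside the pellet from your spin, resuspended in urea sample buffer, and an untagged control. Keep the stacking gel on for transfer. If gentler heating moves signal from the top to 130 kDa, you have your answer.

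A strong pellet signal means Triton extraction is incomplete, while smearing below 130 kDa suggests proteolysis. A TCA prep addresses both, so I'd use it for the panel anyway. Harvest about 5 OD units of log-phase cells, bead-beat in cold 20% TCA, pellet the precipitate and wash with cold acetone. Without overdrying it, dissolve it in 100 µl of sample buffer containing 8 M urea, 5% SDS and 50 mM DTT, adding Tris base if it turns yellow. Warm at 37 °C for 20 to 30 minutes, spin, and load 10 µl.

Poor transfer may be adding to the faintness, which you can check by staining the gel afterwards. I'd use a 7.5% or gradient gel and wet transfer overnight at 30 V in the cold, with 10% methanol and 0.02% SDS. If a sharp band still has a smear above it, try Endo H to test for glycosylation.

Once wild type is clean, compare three independent cultures per variant against total protein stain, with a wild-type dilution series to check linearity. Meanwhile, sequence the inherited constructs and confirm they share the same promoter and number of HA repeats. Only then would I believe that a consistently faint variant is poorly expressed.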